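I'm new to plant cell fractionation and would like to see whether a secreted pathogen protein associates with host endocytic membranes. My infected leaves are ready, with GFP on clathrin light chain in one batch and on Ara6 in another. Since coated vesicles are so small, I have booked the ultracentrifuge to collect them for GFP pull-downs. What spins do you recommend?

After removing debris, spin at 30,000 × g and use that pellet for your main pull-downs, omitting detergent throughout. Although vesicle size points to 100,000 × g, most recoverable effector comes down earlier, probably on larger endosomal compartments.

Use your booking to pellet the remaining supernatant at 100,000 × g for a separate pull-down. Expect little effector on those beads, even if the input contains both proteins. This pattern is documented in just one infection system, so compare the eluates per gram of leaf, looking at cargo alone and cargo over bait.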